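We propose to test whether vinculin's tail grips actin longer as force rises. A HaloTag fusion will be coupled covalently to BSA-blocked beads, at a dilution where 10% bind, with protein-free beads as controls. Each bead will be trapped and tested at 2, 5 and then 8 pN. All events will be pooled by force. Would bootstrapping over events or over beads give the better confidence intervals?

**Review.** Either analysis presumes that every molecule on the support is held by the intended link. Surfaces also collect molecules through accumulated weak attractions, and washing may not clear them. When RNA is loaded into vesicles held on beads, for instance, some sticks to the beads and passes for cargo.

Your equivalent is vinculin lying on the BSA. Its events could end early through anchor failure, and would tend to fall at the first force tested. Shortened lifetimes at 2 pN could exaggerate strengthening with force, however you resample.

Beads can bind just once despite blocking and covalent chemistry, probably because adsorbed protein is pulled away. Please check your construct by incubating the full fusion with blocked, ligand-free beads and assaying them identically. Define activity as at least two separate loaded events, raising the cutoff if those controls pass. Then bootstrap over beads, using only repeat binders that always release in one step.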